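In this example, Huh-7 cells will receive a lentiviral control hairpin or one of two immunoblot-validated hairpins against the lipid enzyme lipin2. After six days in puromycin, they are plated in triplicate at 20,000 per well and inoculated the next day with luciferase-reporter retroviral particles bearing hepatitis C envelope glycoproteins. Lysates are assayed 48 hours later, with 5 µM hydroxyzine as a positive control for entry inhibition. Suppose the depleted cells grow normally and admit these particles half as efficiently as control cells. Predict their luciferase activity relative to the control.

Luciferase from these particles reports a chain of events: envelope-mediated entry, reverse transcription, integration and reporter expression. The particles do not spread, so at a non-saturating dose the signal is roughly proportional to the number that enter, provided the later steps are unchanged.

The main risk is that lipin2 depletion also impairs those later steps, which the hydroxyzine control would not reveal. Turning a twofold reduction into a fourfold one would require a further halving of post-entry efficiency or expression. Nothing here points to that. Lipin2 is a phosphatidate phosphatase, with a more direct connection to membrane composition and trafficking than to reverse transcription or integration. Normal growth argues against a general biosynthetic defect and means that cell number and division should be comparable. Prior lentiviral transduction and puromycin selection are shared with the control. Particles bearing VSV-G would help establish that an observed effect is specific to the hepatitis C envelope, but they are not needed for this prediction.

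Cells carrying either lipin2 hairpin should therefore give about 50% of the control hairpin's background-subtracted luciferase activity at 48 hours.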